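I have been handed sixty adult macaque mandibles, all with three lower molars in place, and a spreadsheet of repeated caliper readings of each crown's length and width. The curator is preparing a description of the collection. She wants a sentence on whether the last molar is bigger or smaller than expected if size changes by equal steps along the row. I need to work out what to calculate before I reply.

What catches my eye is that I have widths as well as lengths, and the two need not change in step along a jaw. The last molar could exceed the inhibitory cascade prediction in length yet fall short in area. Neither measure is established as better, so choosing one could decide her sentence for her.

I will multiply length by width for area and analyze both measures on the same jaws. For each animal I need D = (M3 − 2M2 + M1)/M1 twice, where M1 to M3 are the molar sizes from front to back. Resampling animals will give me a 95% bootstrap interval for each mean.

If both intervals lie above zero, she can write "larger than predicted," and if both lie below, "smaller." Otherwise her sentence needs one clause for length and another for area, and I should inspect width ratios before anyone suggests a developmental cause.

The evidence for reversal comes from a single rodent species, so these macaques may show none. Running both calculations is how I find out.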